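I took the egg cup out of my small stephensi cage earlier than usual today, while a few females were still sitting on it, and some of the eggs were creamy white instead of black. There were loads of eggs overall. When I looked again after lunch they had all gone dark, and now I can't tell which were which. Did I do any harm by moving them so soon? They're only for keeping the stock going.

No, you almost certainly did no harm. Stephensi eggs are laid creamy white and darken over an hour or two as the shell hardens, so you simply caught some freshly laid. That they all went dark is just what should happen, and there is no need to separate them.

Keep them wet at your usual temperature and tray them as normal, expecting larvae in about two days. With loads of eggs you have plenty for the stock, so just avoid overcrowding the trays. Any females you interrupted can finish in a fresh cup if you want more.

White eggs are soft and dry out easily, so next time you see some, let the cup stand for a couple of hours before rinsing or brushing them.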